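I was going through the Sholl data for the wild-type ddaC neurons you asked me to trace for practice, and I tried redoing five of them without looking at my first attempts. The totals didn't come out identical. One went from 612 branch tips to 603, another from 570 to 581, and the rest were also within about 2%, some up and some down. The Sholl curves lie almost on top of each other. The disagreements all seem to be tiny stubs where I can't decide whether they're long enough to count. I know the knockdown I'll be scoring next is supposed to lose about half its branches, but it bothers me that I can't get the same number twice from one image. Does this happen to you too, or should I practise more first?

That is normal, and you're ready to start on the knockdown. Experienced tracers don't get identical totals from an arbor with 600 tips either, because some stubs always sit right on the borderline. Your repeats differ by about ten tips, while losing half the branches would remove about 300. The differences also go in both directions and the Sholl curves overlap, so there is no sign that your criteria are drifting. Real differences between neurons will usually be larger than your tracing error.

A few habits are worth taking into the real scoring:

- Pick a minimum branch length and write it down. Use the lab's existing cutoff if there is one; otherwise about 2 µm is reasonable, provided that spans several pixels. The easiest way to apply it is to trace the doubtful stubs and filter by length afterwards, so you don't have to agonise over each one.
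- Have someone code the filenames and shuffle controls in with the knockdowns. You may guess the genotype with an effect this large, but coding still helps with borderline calls.
- Keep the larval stage, segment and imaging settings matched, and use a consistent approach to display contrast, since faint tips easily disappear.
- Record total dendrite length alongside tip counts and Sholl profiles, because tiny stubs barely affect it.

When the knockdown images arrive, glance through them for unusually many short stubs. If branches have shortened rather than disappeared, the count will depend more on your cutoff, and saving the full traces lets you check a second threshold without retracing.

Keep those five pairs of tracings, too. They are a proper repeatability check, and you can report in the methods that repeat counts agreed to within about 2%. If scoring runs over several weeks, retrace a couple of early neurons at the end to confirm you're still counting the same way.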